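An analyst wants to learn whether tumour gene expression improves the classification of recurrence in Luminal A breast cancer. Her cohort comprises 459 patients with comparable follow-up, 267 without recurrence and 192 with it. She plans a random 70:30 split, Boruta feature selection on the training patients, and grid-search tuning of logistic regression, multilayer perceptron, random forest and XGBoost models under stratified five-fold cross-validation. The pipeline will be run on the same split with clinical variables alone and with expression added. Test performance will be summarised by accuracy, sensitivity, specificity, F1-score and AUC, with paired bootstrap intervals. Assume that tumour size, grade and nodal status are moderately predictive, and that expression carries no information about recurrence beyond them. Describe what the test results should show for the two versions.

The split gives about 321 training patients and 138 test patients, with roughly 58 recurrences in the test set. The unequal classes could in principle favour predictions of no recurrence, but 58:42 is a mild imbalance, and about 134 recurrent patients remain to learn from. It may leave sensitivity somewhat below specificity at the default threshold. It has little bearing on AUC, and both versions share the same patients, so it does not change the comparison.

What determines the result is the information available. Size, grade and nodal status should give the clinical models moderate discrimination, perhaps an AUC of roughly 0.7. Expression adds nothing beyond them, so it cannot raise the best achievable performance. Boruta may still retain some genes, either because they track features such as grade or through chance associations in the training set. The former are redundant, and the latter will not carry over to new patients. They may flatter the cross-validation scores, but the test set played no part in selecting them.

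With 138 test patients, differences of a few points in either direction will arise by chance, and the extra features may cost the flexible models a little through overfitting.

Both versions should therefore show similar, moderate test performance across all five metrics, with paired intervals for the differences generally including zero. Adding expression should give no consistent improvement, and possibly a slight decline.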